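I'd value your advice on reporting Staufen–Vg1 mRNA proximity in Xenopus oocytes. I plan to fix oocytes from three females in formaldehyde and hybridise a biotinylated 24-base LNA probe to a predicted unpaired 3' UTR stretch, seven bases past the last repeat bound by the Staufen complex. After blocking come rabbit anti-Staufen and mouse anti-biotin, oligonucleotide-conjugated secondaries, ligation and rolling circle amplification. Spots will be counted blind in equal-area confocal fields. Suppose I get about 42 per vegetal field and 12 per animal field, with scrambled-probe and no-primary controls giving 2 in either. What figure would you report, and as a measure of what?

Let's ask what else our reagents could do. Anti-biotin can also recognise the oocyte's own biotin, including that in vegetal yolk, and might pair with nearby anti-Staufen. But our scrambled control contains both antibodies and gives only 2 spots at either pole, matching the no-primary control, so that contribution is negligible.

Our probe creates a duplex, and Staufen binds double-stranded RNA. Could we be recruiting or displacing it? We hybridise after formaldehyde has immobilised the protein, and we target a stretch outside the bound repeats, so neither effect should be substantial.

Finally, animal pigment can dim fluorescence. It would have to hide three quarters of the spots to explain the whole difference. Bright amplification products and equal backgrounds make that unlikely, although we should avoid imaging through the pigmented cortex.

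Subtracting background, we'd report about 40 versus 10 specific spots per field, a fourfold vegetal enrichment, alongside the raw counts and each female's ratio. This measures the relative density of detectable Staufen–Vg1 mRNA proximity events, within roughly 40 nm. It doesn't establish direct binding or absolute complex numbers, and because Vg1 mRNA is itself vegetally concentrated, it doesn't mean fourfold more Staufen per transcript.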